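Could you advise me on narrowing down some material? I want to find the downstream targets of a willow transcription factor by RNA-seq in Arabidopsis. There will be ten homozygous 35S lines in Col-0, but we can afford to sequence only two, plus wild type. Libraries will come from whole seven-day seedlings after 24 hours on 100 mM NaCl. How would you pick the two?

Start from the fact that you need the transgene working in treated plants, whereas lines are customarily judged untreated. Calling a promoter constitutive makes that seem harmless, but a treatment can change how fast a message is made or destroyed. The best expresser at rest may have little left when it matters.

For you, that would mean sequencing seedlings with far less of the willow transcript than you supposed. Real targets could barely differ from wild type, and a contribution to salt tolerance could be overlooked. I can't say that your construct will do this, but 35S-driven transcripts can fall steeply on salt, so check before buying libraries.

Move seven-day seedlings of all ten lines and wild type to either 100 mM NaCl or fresh control plates for 24 hours. Take at least three independent pools of each for qPCR. Calculate ΔCt as the transgene Ct minus the mean Ct of references that are stable under the treatment. For each line, 2^−(ΔCt on salt − ΔCt on control) gives the fraction retained. If that falls well below one throughout, investigate the construct before sequencing. Otherwise, send the two lines with the lowest ΔCt on salt, wherever they rank on the control plates.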